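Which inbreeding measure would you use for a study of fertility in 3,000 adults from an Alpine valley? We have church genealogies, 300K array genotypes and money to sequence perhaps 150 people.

I'd use F_ROH from the called array genotypes, the fraction of the autosomes in homozygous runs over about 1.5 Mb. It captures realised inbreeding, including loops older than the church books, and 300K is enough. In PLINK, start with a 50 SNP minimum, then repeat with runs over 5 Mb to focus on recent inbreeding.

Harmful recessives seem mostly rare, so chance homozygosity at common SNPs can shrink the slope from measures like F_UNI (Fhat3 in --ibc). That may not hold everywhere, so fit both together and check that F_ROH carries the effect.

Pedigree F makes a useful cross-check and covers ungenotyped ancestors. The genealogies also give you completed family sizes and kinship between spouses, which deserves its own term because it can affect fetal survival. Allow for birth cohort, village and relatedness in the model.

Sequencing 150 people would barely improve F. I'd spend that money genotyping spouses, unless you want to find recessive variants, in which case sequence people chosen to represent the valley's haplotypes and impute the rest.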